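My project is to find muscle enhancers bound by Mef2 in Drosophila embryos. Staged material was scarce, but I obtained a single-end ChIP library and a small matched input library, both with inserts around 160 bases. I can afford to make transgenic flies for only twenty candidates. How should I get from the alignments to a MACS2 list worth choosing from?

Input reads are a sample of sheared chromatin, and a small library samples it patchily. MACS2 can then underestimate background and promote noise into peaks.

Make two lists, one with input and one without, both using `--nomodel --extsize 160 -g dm -q 0.05`. Isolate the sites that appear only with input. Trust them if they rise clearly above adjacent ChIP coverage and beat matched random regions for Mef2 motifs. If most fail, choose candidates from the no-control list, avoiding input pileups. This effect is thinly documented, so let your inspection decide.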